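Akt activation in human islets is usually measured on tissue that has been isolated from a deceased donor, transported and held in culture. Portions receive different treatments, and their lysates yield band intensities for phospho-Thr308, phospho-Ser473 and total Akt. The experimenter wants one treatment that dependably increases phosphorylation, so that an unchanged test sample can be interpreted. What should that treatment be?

Start with how the band arises. Ligand activates its receptor, IRS proteins relay the signal to PI3K, and Akt becomes phosphorylated. As a rough model, the increase equals receptor activation multiplied by relay efficiency.

Insulin or IGF-1 raises only the first factor. The second is reduced by chronic mTOR/S6K1 feedback on IRS, possibly provoked by isolation, transport or culture, and it is often low even without donor diabetes. When it is small, saturating the receptor still yields little. It follows that the control should supply ligand and lower mTOR activity together. MSDC-0160, an insulin sensitizer that activates AMPK, does the latter. Rapamycin can too, but it is hard to reverse and may inhibit the Ser473 kinase, mTORC2.

1. Allow a night's recovery at 37°C in CMRL-1066 with 10% serum and approximately 5 mM glucose. Allot 150 islets to each 1 mL of this medium. Exclude lithium, which can oppose the rescue.
2. Two factors require four conditions, so use vehicle, IGF-1 (100 ng/mL), MSDC-0160, and their combination. Titrate the sensitizer at 10, 20 and 50 µM.
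3. Incubate for 90 minutes at 37°C, wash cold, and lyse by sonication with phosphatase and protease inhibitors.
4. For each donor and site, compute F = (phospho-Akt/total Akt in the sample) ÷ (phospho-Akt/total Akt in vehicle). Resistance predicts that F for the combination exceeds both 1 and F for IGF-1. Retain the smallest dose that clearly achieves this at both sites.
5. Test the premises. Lower mTOR activity implies less phospho-S6 (Ser235/236) per total S6, so revisit the dose if that is unchanged. Dependence on PI3K implies that prior LY294002 removes the rise.

The experimental basis is narrow, and results elsewhere conflict. Determine F in your own preparations, including after starvation and a brief IGF-1 pulse. If ligand alone repeatedly succeeds, the relay is adequate and needs no sensitizer.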